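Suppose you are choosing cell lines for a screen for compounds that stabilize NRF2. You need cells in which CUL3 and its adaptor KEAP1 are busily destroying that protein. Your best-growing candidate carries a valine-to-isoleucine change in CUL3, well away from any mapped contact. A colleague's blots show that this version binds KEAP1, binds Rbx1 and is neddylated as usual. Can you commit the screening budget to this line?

Not yet. Even a mild cullin change can spare assembly yet impair degradation, apparently by loosening the adaptor's hold on substrate. You could be screening against a pathway that is already off. The evidence for this is narrow, so test your own case. Briefly block the proteasome to even out NRF2 levels, pull down KEAP1, and compare NRF2 recovered per KEAP1 with variant, wild-type or no added CUL3. Then deplete CUL3 and KEAP1 separately. If NRF2 rises in wild-type lines but stays flat in yours despite good knockdown, choose another line.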